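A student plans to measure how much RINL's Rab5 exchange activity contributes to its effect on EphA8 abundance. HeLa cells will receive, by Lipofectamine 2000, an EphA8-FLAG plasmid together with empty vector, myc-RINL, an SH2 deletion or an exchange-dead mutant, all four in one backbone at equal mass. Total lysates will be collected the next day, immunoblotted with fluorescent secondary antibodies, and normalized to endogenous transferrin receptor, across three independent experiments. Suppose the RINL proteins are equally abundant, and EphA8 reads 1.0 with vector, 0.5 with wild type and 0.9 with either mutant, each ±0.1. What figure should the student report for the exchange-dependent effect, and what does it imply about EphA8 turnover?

Wild-type RINL lowers EphA8 from 1.0 to 0.5, whereas exchange-dead RINL lowers it only to 0.9. The exchange-dependent part is the difference between those two constructs, 0.9 − 0.5 = 0.4, out of a total fall of 0.5.

Could a second expressed plasmid simply reduce uptake or expression of the EphA8 plasmid? To explain this difference, wild type would have to compete much more strongly than the mutant. Both have the same backbone, are supplied at the same mass and make equal amounts of protein, so they impose essentially the same burden. Competition could account for the 0.1 drop shared by the mutants, which is itself within error, but it cancels from the comparison with wild type.

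The SH2 deletion loses just as much activity, suggesting that both functions are needed for the same effect. Their contributions should not be added together.

The student should report an exchange-dependent reduction of 0.4 of the control level, roughly ±0.14 if the errors are independent. That is about 80% of RINL's total effect, with precision that supports “most, and possibly all.” The result fits RINL promoting EphA8 degradation through Rab5-dependent trafficking. The figure describes steady-state abundance, so a turnover rate would come from a chase experiment.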